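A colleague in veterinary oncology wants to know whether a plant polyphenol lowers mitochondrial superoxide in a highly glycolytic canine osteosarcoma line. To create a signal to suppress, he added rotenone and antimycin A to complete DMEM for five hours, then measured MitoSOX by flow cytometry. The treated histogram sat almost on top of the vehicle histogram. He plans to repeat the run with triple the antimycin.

He should change the medium first. Glucose can mask this response even at high doses, probably by supplying ATP and NADPH. He should rinse twice with warm PBS, then give the inhibitors for 4–6 hours in glucose-free DMEM with normal glutamine, cystine and dialyzed serum. Together, withdrawal and inhibition can produce a large rise that neither produces alone. Because experience differs between labs, he should compare vehicle and inhibitors, each with and without glucose, gating on live cells, before testing the polyphenol.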